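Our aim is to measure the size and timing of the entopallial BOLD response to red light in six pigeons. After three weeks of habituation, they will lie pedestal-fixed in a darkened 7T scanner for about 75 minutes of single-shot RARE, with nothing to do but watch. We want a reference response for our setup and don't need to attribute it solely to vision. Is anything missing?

Add an eye camera. Passive viewing assumes that the bird is looking, but habituated pigeons can close their eyes and apparently drift off. If yours stay open-eyed with stable responses, keep your plan.

If they doze, water is the first thing to try. Drinking barely alters head movement or image quality in pedestal-fixed pigeons scanned with RARE at 7T.

1. Obtain ethical approval and take water away the evening before scanning.
2. Leave the lower jaw free, and log drinking with piezoelectric jaw and reference sensors.
3. During every 2 s light, offer 0.2 ml for 1 s regardless of behavior. Then allow 28 s of darkness.
4. Check that the eyes now remain open, as that benefit is unproven, and add water-only trials to look for drinking-related activity.
5. Run five sets of 30 trials, selecting entopallial voxels from the first and measuring them in the last four.

Expect a rise of about 1%, peaking some 5 s after onset. Regression cannot split two events that always occur together, so report your reference as the response to red light plus water.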